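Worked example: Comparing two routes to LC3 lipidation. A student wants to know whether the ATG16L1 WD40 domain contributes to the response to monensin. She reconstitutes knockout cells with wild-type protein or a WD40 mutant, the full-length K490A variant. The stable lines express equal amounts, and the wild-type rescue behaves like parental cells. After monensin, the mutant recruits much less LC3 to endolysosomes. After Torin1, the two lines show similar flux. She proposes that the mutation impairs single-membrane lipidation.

Her interpretation is sound. A WD40 mutant becomes hard to interpret when repeats have been removed or added. An incomplete propeller can shut down canonical lipidation and prevent FIP200 binding elsewhere in the protein, doing more damage than loss of the entire domain. Even complete removal can slow induction and depress basal turnover.

K490A, however, changes one residue and retains all seven repeats. It is the preferred variant for separating these pathways, and the ordinary comparison applies.

She should quantify endolysosomal LC3 in vehicle-treated and monensin-treated cells, then compare the increase between lines across independent experiments. For Torin1, she should divide LC3-II by the loading control and subtract the value without bafilomycin from the value with it. A reduced monensin response alongside preserved Torin1 flux supports her conclusion, and no redesign is needed.

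Findings on this domain vary among laboratories, so anyone using the variant should check that canonical flux is spared in their cells. Her Torin1 samples supply that check.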